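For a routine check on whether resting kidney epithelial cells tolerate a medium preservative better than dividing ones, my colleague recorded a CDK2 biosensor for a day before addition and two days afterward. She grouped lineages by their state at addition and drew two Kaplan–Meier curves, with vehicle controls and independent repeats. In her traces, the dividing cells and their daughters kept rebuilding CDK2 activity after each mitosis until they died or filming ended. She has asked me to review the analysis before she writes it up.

Her grouping is appropriate. Labels assigned at dosing become misleading when a treatment drives a substantial share of dividing cells into quiescence. Those cells may then survive well while still being counted as dividing, so a real advantage looks small. The remedy in that case is to analyze them as their own class.

Her recordings show that this did not happen. The dividing lineages stayed active throughout, and a brief dip after mitosis is a normal part of the cycle. With the switching fraction f essentially zero, the factor (1 − f) by which pooling would shrink the gap is essentially one. A third curve would have no cells in it.

She should keep the two curves, count a lineage as dead when its last member dies, and report the difference with its uncertainty across repeats, alongside vehicle. Her methods should state that the dividing lineages remained active. The result can then be read in the usual way, as showing whether resting cells survive this preservative better over two days.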